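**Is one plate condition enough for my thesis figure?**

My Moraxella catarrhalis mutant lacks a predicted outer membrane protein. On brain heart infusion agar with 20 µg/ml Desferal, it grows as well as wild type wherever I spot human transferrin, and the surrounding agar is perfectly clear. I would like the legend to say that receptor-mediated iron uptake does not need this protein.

**Best answer**

Hold that legend. At this dose, even cells missing the essential receptor TbpA can grow normally on transferrin while the surrounding agar stays clear. Run a tbpA null beside wild type across 10–50 µg/ml Desferal, and accept only doses where the null fails and wild type thrives. Expect roughly 30–50, but verify that for your strain and medium. Retest your mutant at both ends, with the null alongside. You need both because heavy chelation can make an accessory gene seem indispensable. Normal growth at both would justify your sentence.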